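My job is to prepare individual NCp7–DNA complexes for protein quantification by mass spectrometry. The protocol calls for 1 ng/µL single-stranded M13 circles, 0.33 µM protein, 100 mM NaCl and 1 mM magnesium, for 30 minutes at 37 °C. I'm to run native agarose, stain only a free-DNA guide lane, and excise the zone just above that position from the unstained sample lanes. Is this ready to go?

I would be cutting blind, trusting that a flexible chain with cargo travels behind an empty one. Yet cargo that fastens the chain to itself also reduces the space it occupies, sometimes enough to reverse the expected order.

Here I have about 3 µM nucleotides and one NCp7 for every nine, the range in which it packs these circles most tightly. My slice would contain little, or some fused particles, and the complexes I want would go in the bin with the remaining gel.

With magnesium present and DNA this dilute, individual NCp7-bound circles run in front of free DNA. Material trailing towards the well belongs to a later aggregation step. I can't predict how far in front to cut, so I'll add a second guide lane containing the complete reaction. After 17–18 hours at 3 V/cm on a 25 cm, 1% gel in 0.5× TBE, I'll stain both guides and cut level with the fast band. For more material I'll pool slices from several dilute reactions, since raising the concentration or adding protein would encourage aggregates.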